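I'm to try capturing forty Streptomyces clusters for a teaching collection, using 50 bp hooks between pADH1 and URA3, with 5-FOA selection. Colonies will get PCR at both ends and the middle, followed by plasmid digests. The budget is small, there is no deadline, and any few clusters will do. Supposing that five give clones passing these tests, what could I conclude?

Empty vectors won't fool me, since they couldn't pass that screen. I do notice that the homology is squeezed into a space dictated by the selection. That can cost captures, probably because short sequences recombine poorly. If a particular cluster had to come out promptly, I'd put 1 kb arms outside the cassette and cut between promoter and gene.

But a missed capture only hurts when I need that target or can't wait. Here the targets are interchangeable and cost comes first, which is just where short hooks remain a reasonable choice. They do capture some clusters, and their inefficiency doesn't make a verified clone less real.

I could conclude that five clusters had been captured with the expected structure and that the collection was complete. I'd list the others simply as not recovered. I'll order the short hooks as planned.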